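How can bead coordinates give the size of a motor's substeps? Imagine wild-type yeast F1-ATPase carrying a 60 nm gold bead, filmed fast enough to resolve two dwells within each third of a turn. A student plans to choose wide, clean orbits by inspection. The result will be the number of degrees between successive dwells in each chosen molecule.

Rushing on to a population Vmax would be the error, since timing visually chosen orbits in this system gives about 20% less than spectral selection and measurement. Substep size needs only geometry.

A bead at shaft angle θ lies at x = a + r cos θ and y = b + r sin θ, plus noise. Fitting the center (a, b) therefore gives θ = atan2(y − b, x − a). Angular noise shrinks as radius r grows, which favors wide orbits. Keep the chosen beads and subtract successive mean dwell angles.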